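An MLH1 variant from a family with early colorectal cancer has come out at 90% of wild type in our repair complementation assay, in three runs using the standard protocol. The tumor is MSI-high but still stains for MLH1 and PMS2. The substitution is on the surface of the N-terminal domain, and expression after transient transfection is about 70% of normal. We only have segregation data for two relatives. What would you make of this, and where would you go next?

I would keep this as a variant of uncertain significance. The 90% result is evidence against a severe protein defect, but transient overexpression can hide a partial one, and a cDNA assay misses splicing effects. Retained staining fits a stable but faulty protein, while 70% expression and two relatives say little either way.

First I would check splicing in patient RNA, with and without a nonsense-mediated decay inhibitor, or by minigene if RNA is unavailable. Alongside that, titrate the variant and wild type down to endogenous levels, matched by blot, with known benign and pathogenic controls. An N-terminal surface change could weaken MutSα or DNA binding, so also try higher salt, around 150 mM, if the assay uses extracts. If it still looks normal, a knock-in line tested for microsatellite instability and 6-thioguanine tolerance is the best follow-up.

The variant could also be a bystander. Make sure germline testing covered all four repair genes and EPCAM, including copy number, and that MSH2 and MSH6 were stained. Tumor sequencing and MLH1 methylation testing are especially useful: loss of the wild-type allele would support your variant, whereas two other somatic hits would offer a different explanation.

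Ask the genetics service to extend segregation, including archived tumors, and to check ClinVar and InSiGHT for other families. Meanwhile, surveillance should follow the family history, without relaxing it because of this assay.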